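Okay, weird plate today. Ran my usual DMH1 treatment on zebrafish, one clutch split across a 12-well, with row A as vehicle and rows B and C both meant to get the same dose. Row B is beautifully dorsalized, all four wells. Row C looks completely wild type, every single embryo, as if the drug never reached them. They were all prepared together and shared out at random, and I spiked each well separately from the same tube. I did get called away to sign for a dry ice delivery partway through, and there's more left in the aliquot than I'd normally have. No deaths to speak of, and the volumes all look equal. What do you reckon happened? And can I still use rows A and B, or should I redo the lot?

Row C almost certainly never got the drug. Most likely you finished row B, went to sign for the dry ice, and came back thinking the plate was done. The extra liquid in the aliquot fits, and a few missing microlitres wouldn't visibly change the well volumes. Row B shows that the DMH1 works and the clutch is sensitive, while poor mixing or sloppy pipetting would tend to give patchy or mild phenotypes rather than four entirely normal wells.

If you still have the aliquot, spin it down and measure what's left with a pipette. An excess of about four spikes would pretty much settle it.

You can use rows A and B. The embryos were randomized, the controls ran alongside, and you have four wells of each, which count as one biological replicate, just as the full plate would have. The one thing to consider is whether B got C's share as well, but the leftover stock argues against that, and if B looks as it usually does at this dose I'd be comfortable. I'd only redo the lot if B is unusually severe and the leftover volume doesn't add up, or if you need the full numbers from a single clutch.

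Exclude row C and record it as a suspected missed dose, with a photo and a note about the interruption. Don't pool it with the controls, since it presumably got no DMSO either. There's no point dosing it now, because the window for dorsalization has passed. If you're short of treated embryos, add wells to your next clutch with their own vehicle controls.

Next time, make one tube of DMH1 in medium for all the treated wells, with about 10% extra, and a matching tube of vehicle. Then drain and refill the wells one at a time, ticking each off on the lid. That evens out the dose, and a skipped row leaves you holding several obvious millilitres.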